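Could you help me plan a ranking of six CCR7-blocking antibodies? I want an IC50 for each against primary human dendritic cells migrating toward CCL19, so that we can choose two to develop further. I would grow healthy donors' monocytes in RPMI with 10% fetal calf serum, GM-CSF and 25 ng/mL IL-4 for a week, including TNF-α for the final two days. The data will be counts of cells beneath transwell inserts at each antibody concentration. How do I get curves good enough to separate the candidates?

Only the chemokine-driven part of a transwell count can reveal CCR7 blockade, and the size of that part depends on how the cells were matured. With IL-4 present during TNF-α treatment, as you propose, it shrinks by up to nearly half, and surface CCR7 falls by half to two-thirds. You would be titrating antibodies against cells short of the target, with less signal from which to fit a curve. Correct the culture before refining the analysis.

1. End the IL-4 treatment after the five days of differentiation. Harvest the cells and remove all the spent medium. Washing thoroughly in RPMI is a worthwhile precaution, as CCR7 is lowered even at 1 ng/mL.
2. Mature them for 48 hours in fresh RPMI with 10% fetal calf serum, using 1000 U/mL GM-CSF and 20 ng/mL TNF-α as the only added cytokines.
3. Record CCR7 next to CD83 for every batch. A respectable CD83 stain does not guarantee that your target is abundant.
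4. Preincubate aliquots with a dilution series of each antibody. Include untreated cells and isotype controls, and test all six candidates on each donor's cells.
5. Run replicate inserts with 8 µm pores for five hours over 500 ng/mL CCL19. Hold that concentration constant, because the IC50 can depend on it. Pair each treatment with inserts over medium alone.
6. Calculate specific migration as the CCL19 count minus that treatment's own medium count. Percent inhibition is then 100 × (1 − specific migration with antibody ÷ specific migration with isotype control).
7. Fit a four-parameter logistic curve for each antibody and donor, and compare the IC50 values within donors.

Take forward the two antibodies that most consistently combine a low IC50 with strong maximal inhibition on these cells.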